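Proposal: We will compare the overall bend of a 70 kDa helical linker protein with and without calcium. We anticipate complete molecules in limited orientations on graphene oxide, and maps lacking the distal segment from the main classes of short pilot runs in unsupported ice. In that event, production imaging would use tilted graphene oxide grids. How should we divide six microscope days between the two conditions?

Review: The allocation depends on an earlier decision, in which a preparation is dropped because of its typical member. A summary dominated by the typical case cannot tell you whether useful exceptions are absent or merely outnumbered. Here the exceptions would be molecules retaining the distal segment. By assuming there are none, you could commit all six days to lower-signal images and still be unable to measure the bend.

Before scheduling, examine each pilot for intact particles, which can supply the orientations missing on graphene oxide. Include previously rejected classes, remove the dominant partial ones, and iterate 2D classification with more classes, without depending on 3D classification to make the split. The precedent is a single protein, so measure the yield and orientations separately for each condition.

If the views are complementary, divide the particles needed by the intact yield per micrograph. For example, needing 60,000 at 15 per micrograph would mean 4,000 micrographs. Allocate untilted time accordingly, preferably on holey gold in the thinnest ice that holds particles, and merge with the corresponding supported data. If either condition yields no new views, give it a brief 30–35° tilt test, and assign further days only if its map improves.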